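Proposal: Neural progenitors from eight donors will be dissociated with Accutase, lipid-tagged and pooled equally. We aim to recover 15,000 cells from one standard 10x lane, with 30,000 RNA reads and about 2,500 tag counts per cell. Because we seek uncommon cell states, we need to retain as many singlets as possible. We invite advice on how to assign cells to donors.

Review: Whatever software you choose will screen many ordinary objects for a few exceptions. In such a search, even infrequent mistakes on the majority can supply most of the findings. Malaria geneticists meet this when they call a gene essential because disrupting it fails: where most genes are dispensable, technical failures can outnumber real requirements.

Your majority is singlets, each with seven wrong tags that might be scored positive. The risk is an inflated doublet count, with your uncommon cells among the discards. Generous sequencing won't protect you. Limited evidence from lipid tags indicates that HTODemux and GMM-Demux get worse beyond an optimal depth, possibly because contamination begins to resemble signal.

Please specify CellBouncer's demux_tags or deMULTIplex2, and reconsider the depth, since about 100 counts per cell usually suffices unless the library is noisy. State the expected doublet rate as well. At 0.8% per 1,000 cells it is 12%, and seven-eighths of those join different donors, so tags should reveal about 10.5%. Check whether any surplus doublets contain just one genotype. Look also for a shortfall of doublets or many unassigned cells, especially if you substitute hashSolo, which can pass doublets, or default hashedDrops, which can leave good cells unassigned.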